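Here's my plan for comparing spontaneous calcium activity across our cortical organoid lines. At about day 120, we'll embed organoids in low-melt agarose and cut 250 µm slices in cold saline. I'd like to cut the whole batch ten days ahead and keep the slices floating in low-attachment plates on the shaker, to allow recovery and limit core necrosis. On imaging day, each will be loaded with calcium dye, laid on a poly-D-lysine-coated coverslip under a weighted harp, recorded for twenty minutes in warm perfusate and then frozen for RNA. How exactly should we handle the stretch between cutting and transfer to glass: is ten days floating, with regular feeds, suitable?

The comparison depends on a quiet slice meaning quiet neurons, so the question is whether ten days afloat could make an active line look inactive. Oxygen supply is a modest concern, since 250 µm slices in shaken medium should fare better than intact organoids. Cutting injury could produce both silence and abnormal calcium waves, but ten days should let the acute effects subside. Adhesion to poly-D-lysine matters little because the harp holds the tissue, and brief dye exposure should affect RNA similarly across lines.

Could the slices change while afloat in a way that matters? Their cut faces may smooth over and grip coated glass less well. That would be a real concern if they had to stay attached unaided and send out processes over several days. Here each one sits under a weight for twenty minutes and is then frozen, so nothing depends on attachment or outgrowth. The harp should also hold a slightly curled slice steady in the perfusate. An already dead centre may drop out, but the remaining ring contains the living neurons you want to record.

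Ten days floating is therefore suitable, and it gives you the recovery and better oxygen supply you intended. Cut the batch as planned, keep it gently shaking in the low-attachment plates, and feed every two to three days, using the same interval from cutting to recording for every line. On imaging day, load the dye, transfer each slice with a wide-bore tip, lower the harp and let it settle before recording.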